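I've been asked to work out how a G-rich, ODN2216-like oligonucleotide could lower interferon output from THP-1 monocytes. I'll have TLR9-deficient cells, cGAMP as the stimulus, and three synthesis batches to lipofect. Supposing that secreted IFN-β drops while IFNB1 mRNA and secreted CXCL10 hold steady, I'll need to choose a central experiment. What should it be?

My instinct is to say that one protein still comes out, so the machinery must work. But that generalises from a sample of one. Messages differ in how well they hold on to ribosomes under stress, and a resistant one can conceal the loss of most synthesis. If I let CXCL10 reassure me, I'll rate these cells as healthier than they are and spend weeks looking for something peculiar to interferon.

The knockout offers no protection, because the shutdown that this kind of DNA causes in monocytes is independent of TLR9. Nor would unchanged eIF2α or S6 phosphorylation exclude it. CXCL10 is known to keep being translated through that shutdown while interferon is not, so I need to see ribosome loading itself, both overall and message by message.

I'll compare each batch with an equal mass of a control carrying thymines instead of terminal guanines, keeping untreated cells and viability counts alongside. Eight hours after transfection I'll add 100 µg/ml cycloheximide and run cytosolic lysates through 10–50% sucrose. The 254 nm trace will tell me whether polysomes are lost. I'll then take four fractions, spike each with the same amount of foreign RNA before extraction, and calculate each transcript's share per fraction. If IFNB1 moves up the tube while CXCL10 moves down into heavier polysomes, I'll report global shutdown with selective escape.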